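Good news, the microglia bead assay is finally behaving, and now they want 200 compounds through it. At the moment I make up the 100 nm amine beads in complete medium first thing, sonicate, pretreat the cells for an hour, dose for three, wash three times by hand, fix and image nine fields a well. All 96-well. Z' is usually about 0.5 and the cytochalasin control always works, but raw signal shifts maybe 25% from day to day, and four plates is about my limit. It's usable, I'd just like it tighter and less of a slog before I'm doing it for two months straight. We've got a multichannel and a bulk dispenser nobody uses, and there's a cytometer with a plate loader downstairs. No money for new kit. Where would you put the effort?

I'd put the effort into bead preparation first and washing second, and keep the imaging readout that already works.

Beads standing in complete medium are my best bet for the drift, because amine beads gather protein and can aggregate over time. Vortex the stock, then dilute into warm medium a set ten minutes before dosing. Try dropping the sonication too, since it can itself aggregate amine polystyrene in medium with serum. That may not hold for your beads, so split a fresh suspension, vortex one half, sonicate the other, and compare clumps and well to well spread, plus size by DLS if you can borrow one. If vortexing is as good, stop sonicating. Reserve one lot each of beads and serum, and fix the seeding density, passage range and time since plating, since cell state is the next suspect.

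Then put the bulk dispenser to work on seeding, washes and fixative, running slowly and aimed at the wall if possible. It won't aspirate, so empty plates with a vacuum manifold or the multichannel. Keep dosing beads by multichannel, as tubing wastes and binds them. On one control plate, compare two dispenser washes with your three manual ones, checking cell counts as well as Z'. Also reanalyse old images using four fields instead of nine. If Z' holds, you've roughly halved imaging time for free.

Some daily shift will remain, so normalise each plate to its own eight vehicle and eight cytochalasin wells. That leaves 80 wells, so 200 compounds fit on three plates, or five if edge effects force you inward. Screen at one concentration, typically 10 µM with 0.1% DMSO, on two or three separate days from premade compound plates. Stagger plates by 15 minutes to keep exposures equal, report uptake per cell, and flag wells losing over about 30% of their nuclei, because toxicity looks like inhibition. The primary screen could then take two or three weeks.

Save the cytometer for confirming hits alongside dose responses, since detaching microglia adds work and variability. Before starting, run a half vehicle, half cytochalasin plate on three days, and freeze the protocol once Z' stays at or above 0.5.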